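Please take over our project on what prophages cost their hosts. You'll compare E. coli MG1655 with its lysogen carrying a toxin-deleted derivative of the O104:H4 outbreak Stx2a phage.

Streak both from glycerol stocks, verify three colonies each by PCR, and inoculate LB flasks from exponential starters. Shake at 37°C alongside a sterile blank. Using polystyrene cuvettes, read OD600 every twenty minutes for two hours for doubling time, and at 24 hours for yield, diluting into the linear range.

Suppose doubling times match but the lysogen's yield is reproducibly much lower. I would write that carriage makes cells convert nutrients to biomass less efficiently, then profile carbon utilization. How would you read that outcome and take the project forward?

A 24-hour optical density records the light scattered by cells still intact and suspended. Conversion efficiency concerns all the biomass made from the nutrients consumed, and the two could diverge during the 22 unobserved hours.

The most important route is lysis. Deleting the toxin genes does not ordinarily disable induction or lysis, and Stx2 prophages can induce spontaneously. The lysogen could build biomass normally, then lose part of it as phage, debris and soluble material as the culture becomes dense or stressed. Matching early doubling times argues against heavy induction during those two hours, but says little about later events. Immunity protects against reinfection, not against induction of the resident prophage, and PCR confirms carriage without showing that it stays dormant.

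Biomass could also remain intact but escape measurement. Cells that clump, settle or stick to the flask would lower the reading, and altered cell shape would change scattering per unit mass. Diluting into the linear range corrects none of these. Adhesion to polystyrene is less concerning during a brief cuvette reading, while exponential starters and three verified colonies make starter condition or one unusual clone unlikely explanations.

A metabolic cost remains plausible, since cells in LB switch substrates as preferred ones run out, and a defect could appear only late. However, carbon profiling would not settle the matter, because lysis could also depress its growth or respiration signals.

The result should be read as lower late turbidity, with a substantial risk that inefficient conversion is the wrong explanation. It is quite certain that these readings cannot distinguish the causes. Before profiling, repeat the comparison with two additions. First, follow the whole growth curve alongside extracellular, DNase-resistant phage genomes, looking for release as the curves separate. Second, check endpoint turbidity against dry mass from the whole flask, including clumps and wall growth. Carbon profiling becomes justified if biomass is truly lower without substantial induction.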